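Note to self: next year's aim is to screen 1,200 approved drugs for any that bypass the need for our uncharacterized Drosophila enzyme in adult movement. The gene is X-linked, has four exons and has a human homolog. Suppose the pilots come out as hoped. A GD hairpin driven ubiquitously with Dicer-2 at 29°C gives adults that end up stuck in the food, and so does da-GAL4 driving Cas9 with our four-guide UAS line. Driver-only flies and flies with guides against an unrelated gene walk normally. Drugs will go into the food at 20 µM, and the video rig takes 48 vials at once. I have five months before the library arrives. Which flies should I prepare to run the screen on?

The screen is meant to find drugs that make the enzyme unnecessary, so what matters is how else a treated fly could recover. That depends first on why it is impaired. No fly in either pilot is known simply to lack this enzyme. One carries a hairpin pushed hard with Dicer-2 at 29°C, and the other undergoes DNA cutting throughout its body. Each could harm something else, and the controls omit the very sequences that might be responsible.

A shared, distinctive abnormality would be hard to explain by coincidence. Getting stuck in food is different, since damage to nerves, muscles or general health can all cause it. Two artifacts could therefore agree. Whether they do here is beyond deduction, so I regard the gene's role in movement as unconfirmed.

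A germline knockout would test that role and also supply enzyme-free animals for screening. With the guides already in hand, I should have sequenced, balanced lines in roughly three months.

I will prepare males hemizygous for each of two independent deletions and film them beside background-matched controls, keeping vials inverted so that immobile adults are not lost. Only a defect in both, reversed by restoring the gene, will justify running the library on those males. If they walk normally, I will call off the bypass screen. I trust this decision rule, while remaining unsure which result I will get.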